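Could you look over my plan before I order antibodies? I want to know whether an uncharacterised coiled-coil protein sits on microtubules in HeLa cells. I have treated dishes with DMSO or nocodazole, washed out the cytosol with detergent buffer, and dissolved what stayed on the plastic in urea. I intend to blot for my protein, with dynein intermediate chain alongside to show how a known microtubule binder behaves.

Order antibodies to tubulin and MAP4 or EML4 for that purpose, because dynein is likely to go up. Your dishes retain nuclei, and nocodazole sends dynein to the nuclear envelope, where it resists detergent. Dynactin, BICD2 and LIS1 rise too, apparently by the same route. Any band, including your protein's, changes by the amount gained on other retained structures minus the amount lost from microtubules.

First confirm that tubulin and MAP4 or EML4 fall. Load equal amounts of residue, check them with a total protein stain, and never normalise to dynein.

Then read your candidate in either direction. A decrease suggests microtubule association, while an increase suggests relocation. Neither a flat nor a stronger band excludes binding, since gains can mask losses and weak binders wash away.

Finally, stain DMSO and nocodazole coverslips, each with and without extraction, to see what holds the protein. If its band rose, inspect the nuclear rim first. Recruitment may vary with cell type and cell-cycle stage, so measure its size in your own cultures.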